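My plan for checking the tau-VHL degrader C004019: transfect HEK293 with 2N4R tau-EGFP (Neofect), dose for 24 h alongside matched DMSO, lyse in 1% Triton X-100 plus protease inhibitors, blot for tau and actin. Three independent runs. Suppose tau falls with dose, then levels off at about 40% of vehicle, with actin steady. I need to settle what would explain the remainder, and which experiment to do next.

I picture a tau molecule made twenty hours into dosing. The plasmid is still driving synthesis, so it joins a pool that is continually refilled. It hops on and off microtubules until C004019 holds it against VHL long enough for ubiquitination. If lysis comes first, it appears on the blot despite being perfectly degradable. More compound eventually stops shortening its wait, because VHL is limiting, especially in heavily transfected cells, or because ternary complex formation is near its peak. At steady state, removal just 2.5 times faster than normal would leave 40%, although that is rough while expression is still changing.

Could my molecule instead be sheltering in an aggregate? Unseeded wild-type tau stays largely soluble in HEK293 over this period. Large aggregates would also mostly pellet when the Triton lysate is cleared, so they are a poor explanation for the band I see.

I also wonder about the EGFP it carries. The tag adds lysines and a stable fold, which could shift the degradation rate. But every copy carries it, and the proteasome can degrade EGFP fusions, so it is unlikely to protect a distinct 40%. I would need untagged tau only before applying that exact number to tau itself.

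My likeliest reading is that the remainder is soluble tau reflecting continued synthesis against a capped degradation rate, though a single endpoint cannot prove it. Next I would treat for 24 hours at a plateau dose or with DMSO, add cycloheximide with treatment maintained, and sample at 0, 2, 4 and 8 hours. I would include a compound plus MG132 arm, blot both supernatant and pellet, and normalise each arm to its own starting level. I expect the remainder to keep falling faster than vehicle, with MG132 blocking the loss. If it barely moves, a longer pulse-chase without cycloheximide would separate slow turnover from a resistant pool.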